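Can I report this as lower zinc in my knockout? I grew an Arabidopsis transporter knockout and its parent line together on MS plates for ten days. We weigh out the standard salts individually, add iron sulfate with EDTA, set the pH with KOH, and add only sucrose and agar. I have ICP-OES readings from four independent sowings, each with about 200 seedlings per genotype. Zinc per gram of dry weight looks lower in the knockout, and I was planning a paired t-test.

Yes, go ahead with the paired test, and report the difference if the test supports it.

The time to hesitate over such a result is when the plates come from a commercial premix. Those can include citrate, which is no part of standard MS and can reduce seedling iron and affect zinc differently in different genotypes. Growing the lines together would not remove that effect. However, you weigh the salts yourself, and none of your additions supplies citrate. You already have the appropriate baseline, so there is no reason to repeat the experiment on that account.

Treat each sowing as one replicate, giving you four pairs. Divide knockout zinc by parent zinc within each sowing, take logarithms, and test whether their mean differs from zero. This is a paired t-test on the log scale, with three degrees of freedom. Back-transform the mean and its 95% confidence interval to report a ratio, and plot all four pairs. Include your recipe and say that the seedlings were ten days old, because metal differences can change with age.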